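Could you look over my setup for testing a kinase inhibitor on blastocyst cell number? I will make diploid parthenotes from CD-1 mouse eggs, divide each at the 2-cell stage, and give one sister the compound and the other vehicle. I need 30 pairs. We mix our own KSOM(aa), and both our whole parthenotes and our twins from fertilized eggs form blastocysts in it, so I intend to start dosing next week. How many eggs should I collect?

Your embryos are both parthenogenetic and split, whereas each reassuring group is only one of these. The combination can largely fail in KSOM(aa) that supports both groups, leaving you without vehicle controls. Start with SAGE 1-Step and a second single-step human IVF medium, giving each about 25 untreated split parthenotes from shared activations. Measure the fraction of pairs producing two blastocysts. Divide 30 by its lower confidence bound, then allow for activation, splitting and imaging losses. Evidence comes from one laboratory and another strain, so let this pilot set your numbers.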